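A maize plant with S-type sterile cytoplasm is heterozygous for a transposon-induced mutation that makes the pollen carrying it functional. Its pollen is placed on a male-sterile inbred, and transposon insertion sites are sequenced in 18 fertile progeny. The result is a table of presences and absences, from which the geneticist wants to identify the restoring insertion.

Every successful pollen grain carried either the father's restorer or a new one, which can arise at many loci. Let e be the fraction carrying only a new one. Noncarriers among 18 progeny then follow Binomial(18, e), so the causal insertion appears in every plant with probability (1 − e)^18.

Supposing e = 0.04, that is only 48%, whereas allowing two absences gives 97%. Hence, keep insertions found in at least 16 plants, and test noncarriers for nonallelic restorers before rejecting a candidate. Because e is uncertain, update it through further genotyping.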